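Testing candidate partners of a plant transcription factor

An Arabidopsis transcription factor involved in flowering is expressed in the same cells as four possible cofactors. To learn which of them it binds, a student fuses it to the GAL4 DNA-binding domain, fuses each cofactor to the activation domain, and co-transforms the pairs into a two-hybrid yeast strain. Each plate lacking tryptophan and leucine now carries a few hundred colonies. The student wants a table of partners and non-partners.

The table depends chiefly on how many colonies are tested separately. A real interaction may switch on the reporters in just 5–20% of co-transformants. When a fraction p responds, n colonies all fail with probability (1 − p)^n, so six colonies miss a 5% responder about three times in four. Mixing colonies conceals the fraction and makes true positives resemble marginal growth.

Lightly patch 50–100 individual colonies per cofactor, using 100 wherever a negative matters, onto X-α-Gal medium lacking tryptophan, leucine, histidine and adenine. Patch them on plasmid-selective medium too, and treat equal numbers of both empty-vector controls alike. On a single day, three to five days later, count blue, growing patches over viable colonies.

Accept a partner when it exceeds its controls by Fisher's exact test and does so again after a fresh transformation. Confirm infrequent positives biochemically. Enter zeros as "not detected", with a 95% upper bound near 3/n.

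Evidence for such low fractions is narrow, so only the counts will show whether these plant proteins behave this way.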